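Does a mosquito with malaria cysts in its gut go on to become infectious? At high temperatures, often it doesn't. The parasites fail to reach the salivary glands, possibly because cysts are cleared or never burst. Evidence that one requirement has been met leaves every later requirement untested.

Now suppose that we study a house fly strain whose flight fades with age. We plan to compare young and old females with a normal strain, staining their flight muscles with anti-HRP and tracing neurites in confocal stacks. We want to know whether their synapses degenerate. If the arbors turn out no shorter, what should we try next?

Arriving on the muscle is the nerve's equivalent of settling in the gut. It must also maintain synapses, and a membrane stain doesn't test that. Tracing more flies could just make us more confident in a false acquittal.

In aging Drosophila mutants that fly poorly, arbors often stay level or lengthen while boutons lose Synapsin and dPak. Length varies in direction with background and perturbation, whereas marker loss is fairly consistent. House flies may behave likewise, but we must check. Validate both antibodies in young normal flies, and fix thresholds there. Then find boutons by HRP alone, and score the percentage carrying each marker. If maintenance is failing, those percentages should fall faster than in the normal strain.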